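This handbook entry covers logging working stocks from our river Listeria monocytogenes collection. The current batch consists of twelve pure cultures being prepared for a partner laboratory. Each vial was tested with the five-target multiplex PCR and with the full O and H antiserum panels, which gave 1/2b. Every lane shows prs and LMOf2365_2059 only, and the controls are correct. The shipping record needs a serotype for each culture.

1. Check what supports the serotype. When these bands are the only evidence, they can conceal a 4b clone lacking LMOf2365_1900, or 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in rivers.
2. Note that these cultures already have full serology. Their O antigens exclude 4b and their H antigens exclude 1/2a, so the usual reading of the bands holds.
3. Enter 1/2b, listing profile IIb and serology as the evidence, and ship as usual. Sequencing is unnecessary because the antigens were tested directly.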